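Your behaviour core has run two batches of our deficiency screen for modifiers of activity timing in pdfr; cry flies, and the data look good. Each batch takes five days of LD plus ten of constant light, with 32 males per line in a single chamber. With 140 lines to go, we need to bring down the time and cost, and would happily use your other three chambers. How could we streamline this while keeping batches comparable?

I'd move to 16 males per line, three days of LD and seven of LL, spread across all four chambers, then retest the hits. That cuts monitor time per line by two thirds.

1. Check the shorter design on your existing batches. Repeatedly subsample 16 flies, keep only the first seven LL days, and see whether the line rankings hold. Take phase on day two, before the rhythms fade. If fewer than about ten flies per line give a usable phase, load 24.

2. Match the chambers to the original for light intensity, spectrum and temperature, measured at the tubes on every shelf. Brightness can move the LL peak of pdfr; cry flies by hours, so a dim shelf could pass for a modifier. Run the parental control and two or three lines already scored in all four, which also tests the shorter entrainment. If one chamber disagrees, leave it out until corrected.

3. Include 32 background-matched pdfr; cry controls in every chamber on every run, plus a known shifted line if you have one. Score each deficiency against its own chamber's controls.

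4. Randomise lines across chambers and shelves, and keep fly age, food and the analysis script fixed. Rescore the first two batches using the same window.

5. Stagger crosses so flies are ready as monitors empty. At two lines per monitor, you need 70 monitor loads, or two rounds of about 11 monitors per chamber including controls.

6. Retest roughly the top 10% from fresh crosses, using 32 males, the full protocol and a different chamber. Confirm those that repeat with overlapping deficiencies, and try them in dimmer and brighter light before calling them generally early or late.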